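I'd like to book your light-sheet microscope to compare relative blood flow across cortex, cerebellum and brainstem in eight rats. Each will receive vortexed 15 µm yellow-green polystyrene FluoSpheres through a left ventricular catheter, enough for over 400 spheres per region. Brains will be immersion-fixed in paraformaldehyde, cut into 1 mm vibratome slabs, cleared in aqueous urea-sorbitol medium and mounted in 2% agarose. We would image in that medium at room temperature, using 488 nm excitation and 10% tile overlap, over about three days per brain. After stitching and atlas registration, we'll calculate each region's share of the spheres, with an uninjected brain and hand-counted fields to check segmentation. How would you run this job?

The error that would worry me most is spheres disappearing before they are imaged, because neither an uninjected brain nor hand-counted fields would reveal it. Organic clearing solvents can extract the dye or dissolve polystyrene, but your medium is aqueous. The dye sits inside the polymer and should survive paraformaldehyde, urea-sorbitol and three days at room temperature. These spheres are also bright and photostable enough that repeated exposure at tile edges is unlikely to hide them.

I next wonder about losses that differ by region. Myelinated brainstem will clear less well than cortex, and a sphere too deep to see would escape both software and eye. That would concern me in an intact rat brain, but a bright 15 µm sphere should remain detectable through a cleared 1 mm slab. The vibratome could dislodge spheres at cut faces, although my rough estimate from diameter and slab thickness is that only 1–2% meet the blade, with similar exposure across regions. The rest are wedged in small vessels, and immersion fixation avoids flushing them.

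Could accurate counts still misrepresent flow? Left ventricular injection of vortexed spheres should provide adequate mixing, and 400 spheres gives a rough counting error of 5% per region. Modest swelling would alter density but leave shares unchanged, while counting after stitching should prevent duplicates in the overlaps. Each share describes the fraction of flow that a region receives, so it reflects regional size as well as perfusion.

I would run the job as you describe it. I am fairly confident that the risks of sphere loss and uneven detection are small with this medium and slab thickness, and I see no reason to change the plan.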